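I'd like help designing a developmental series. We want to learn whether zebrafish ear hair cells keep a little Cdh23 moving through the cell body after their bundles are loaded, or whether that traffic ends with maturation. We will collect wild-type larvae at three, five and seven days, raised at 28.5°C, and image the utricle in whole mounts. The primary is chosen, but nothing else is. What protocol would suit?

You're hoping to tell a trickle from nothing, right beside a large accumulated store. In that position it is easy to accept a method because the store looks splendid, although the trickle lies below its reach. Absence and scarcity then give the same picture. With well-stained bundles and blank cell bodies, you could decide that Cdh23 traffic has ended by day three when it actually continues all week.

Choose the detection for the cell body. In larval ear hair cells, dye-conjugated secondaries show Cdh23 in bundles yet miss a normal cytoplasmic pool that amplification brings out. Use a biotinylated secondary overnight at 1:250, followed by 25 minutes in avidin-biotin-peroxidase complex and roughly 20 minutes in fluorescent tyramide at 1:50, with thorough washes between. Keep azide out of the peroxidase mixture.

I can't tell you how the pool varies with age, so pilot all three stages. Find a development time that shows it clearly in at least one without plateauing, and hold that constant. Background may also change as larvae grow, so include no-primary and Cdh23-deficient animals at each age. Then take optical sections of about 0.8 µm through whole cells, and compare each stage's amplified cell bodies with its own controls.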